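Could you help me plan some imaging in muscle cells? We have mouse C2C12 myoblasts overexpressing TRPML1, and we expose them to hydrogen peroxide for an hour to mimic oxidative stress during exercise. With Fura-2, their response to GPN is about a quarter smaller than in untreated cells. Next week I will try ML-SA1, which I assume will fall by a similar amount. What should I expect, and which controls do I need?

Plan for an ML-SA1 peak that may well be larger. GPN roughly reports how much Ca²⁺ the lysosomes hold, independently of TRPML1. The agonist peak depends on how quickly Ca²⁺ escapes relative to its clearance:

Release rate ∝ channel number × open probability × driving force.

Sustained oxidation makes TRPML1 open more readily, which both drains some Ca²⁺ and strengthens the response to agonist. If driving force fell by a quarter, any rise in open probability beyond a third would speed release. Overexpression does not remove this possibility.

1. Titrate ML-SA1 in untreated myoblasts and choose a clearly submaximal dose. This matters most, because saturation can hide an increase.
2. Give GPN and ML-SA1 to separate sister coverslips from each treatment, in Ca²⁺-free solution with 1 mM EGTA.
3. Subtract baselines and divide the peroxide peak by the vehicle peak for each probe.
4. Interpret the pair. GPN below one with ML-SA1 above one suggests a sensitized, tonically active channel. Two low ratios suggest depletion, which may conceal sensitization. A low ML-SA1 ratio alone suggests inhibited or fewer channels.
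5. Confirm by whole-endolysosome patch clamp, where the pipette sets luminal composition. Look for larger basal currents in your line and larger agonist-evoked currents in parental cells.
6. Repeat the recordings with 5 mM N-acetylcysteine and, separately, with oxidant-insensitive zebrafish TRPML1.1. Each should largely remove the basal increase. Blocking oxidant-activated channels may take 50 μM ML-SI3.
7. Check lysosomal pH and the effect of acute peroxide addition. LysoTracker can miss modest pH shifts.

The size of the effect in myoblasts needs measuring, and it may vanish if stores are nearly empty. The leak is inferred, and GPN can also release ER Ca²⁺. The controls in step 6 are established for currents, so verify them before relying on them in imaging.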